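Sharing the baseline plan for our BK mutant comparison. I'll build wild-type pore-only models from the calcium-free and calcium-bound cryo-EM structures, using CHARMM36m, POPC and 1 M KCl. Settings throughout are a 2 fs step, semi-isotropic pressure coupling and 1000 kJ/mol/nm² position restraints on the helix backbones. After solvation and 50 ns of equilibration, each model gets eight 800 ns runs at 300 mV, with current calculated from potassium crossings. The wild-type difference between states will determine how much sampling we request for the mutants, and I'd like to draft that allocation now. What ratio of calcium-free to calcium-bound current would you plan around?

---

Physiology tempts me to put the calcium-free current near zero. But the calcium-free BK structure lacks a tight helix bundle crossing, and its inner pore remains wide enough for hydrated potassium. To be nonconducting in a simulation, it needs something further to happen, such as dewetting of the cavity or entry of lipid tails through the side openings.

Would this setup allow that? Backbone restraints of 1000 kJ/mol/nm² hold the helices close to their deposited coordinates. That removes my worry about the two states converging without their sensor domains, but it also suppresses the small rearrangements that could stabilize a dry cavity or admit lipids. Lipids might still enter, although 50 ns of equilibration gives no assurance of it. Meanwhile, 300 mV should favor a wet pore, and 1 M KCl supplies plenty of ions. I therefore see a substantial risk that the nominally closed model conducts for much of each run.

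The calcium-bound model may not pull far ahead, either. Fixed-charge force fields tend to underestimate potassium channel conductance, and if the nearly identical selectivity filters limit flow in both models, cavity width will matter less. Eight runs give 6.4 microseconds per state, in which each picoampere corresponds to about forty crossings. That should resolve a large difference, but a modest one could disappear into variation between runs. More sampling would not restore motions that the restraints forbid.

I would plan around a calcium-free to calcium-bound ratio of about one, with one half quite plausible. I'm moderately confident that the currents will be of the same order, and less sure of the exact value. I'd keep the mutant allocation provisional until the first wild-type runs have been inspected for cavity water and lipid occupancy alongside crossings, since this baseline may not represent closed versus open channels.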